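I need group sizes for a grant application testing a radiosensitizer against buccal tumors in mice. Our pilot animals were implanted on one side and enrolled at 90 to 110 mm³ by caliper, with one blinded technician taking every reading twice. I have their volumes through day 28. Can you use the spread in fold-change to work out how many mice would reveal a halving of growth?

I would change the endpoint before calculating anything. Your tight entry window does not show that the tumors were alike, because a cheek reading around 100 mm³ can contain virtually none. Your technician is also measuring muscle, on both passes. Dividing by that baseline compresses growth and distorts both the effect and the variance in your calculation.

Budget for a small CT pilot. Estimate volume by automatically registering each head to its mirror image and summing the surplus tissue on the tumor side. Include tumor-free animals and repositioned rescans, since the approach has had little independent checking. Choose an entry size well above the resulting floor and error, and plan to randomize in blocks of scanned volume.

Then take the standard deviation, s, of the natural log of imaged fold-change. For 80% power at a two-sided 5% level, you need roughly 16s²/(ln 2)² mice per arm.

If imaging is unaffordable, propose fixed-day randomization and power the study on later absolute volume. No correction factor will recover your old baselines.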